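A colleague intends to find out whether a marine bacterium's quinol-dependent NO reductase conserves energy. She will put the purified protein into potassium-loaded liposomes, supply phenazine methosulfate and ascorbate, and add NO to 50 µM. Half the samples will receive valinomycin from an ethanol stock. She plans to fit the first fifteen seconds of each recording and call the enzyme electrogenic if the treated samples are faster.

The fitting window most needs changing. One quinol-dependent NO reductase (qNOR) is known to peak at 5–10 µM NO and to be inhibited beyond about 20 µM. In liposomes, that inhibition is evident only after uncoupling. If her enzyme shares this behaviour, the opening seconds will understate the stimulation. She should proceed as follows.

1. Assay the protein in detergent with no addition, with ethanol, and with each ionophore at its working dose. Limited evidence shows that valinomycin costs that other qNOR a quarter to a third of its activity in detergent, while CCCP costs it nothing. Inhibition in liposomes is unproven, since both stimulate it about equally there.

2. Select an ionophore that leaves her rate unchanged, trying CCCP alone at 10 µM. If she needs one that inhibits in detergent, she should compare the two in liposomes. She should not adjust for the detergent loss, which could exaggerate the result.

3. Record coupled and uncoupled samples separately until no NO remains, and identify the concentration at which the rate peaks.

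4. Take both slopes at that concentration and calculate the respiratory control ratio: RCR = uncoupled rate / coupled rate.

5. Repeat with a second donor system, because a donor can create a gradient itself. Also verify that liposomes of the non-electrogenic cytochrome c-dependent enzyme, cNOR, show no stimulation with phenazine methosulfate and ascorbate at comparable turnover.

6. Co-reconstitute an aa3-type oxidase and measure its RCR with oxygen, since leaks draw ratios towards 1. To compare preparations, divide the NO ratio by the oxygen ratio.

A value near 1 argues against electrogenicity only with a non-inhibitory ionophore, low NO and demonstrably tight vesicles. A reproducible value above 1 that survives the controls supports it, without demonstrating pumping or a proton route. With these revisions, she should go ahead.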